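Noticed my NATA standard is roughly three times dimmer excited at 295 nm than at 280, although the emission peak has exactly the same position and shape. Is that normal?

Yes, that's normal. NATA absorbs most strongly near 280 nm, and by 295 nm its absorbance has fallen to roughly a third of that, so the fluorescence falls with it. Emission comes from the same relaxed excited state either way, which is why the position and shape stay the same.

The exact ratio varies with lamp output, bandwidth and wavelength calibration, because 295 nm lies on a steep absorption edge. Keep those settings fixed when comparing runs.

Carry on using 295 nm if you want to match protein measurements that avoid exciting tyrosine. For more signal, integrate longer or widen the emission slit, keeping the excitation slit narrow and the absorbance below about 0.1.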